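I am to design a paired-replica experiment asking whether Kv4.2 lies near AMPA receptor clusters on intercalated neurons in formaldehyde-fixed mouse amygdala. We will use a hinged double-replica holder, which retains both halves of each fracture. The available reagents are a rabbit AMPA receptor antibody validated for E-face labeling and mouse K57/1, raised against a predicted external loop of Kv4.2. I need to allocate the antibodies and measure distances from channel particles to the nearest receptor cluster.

Most people would put both antibodies on one replica, use two gold sizes, and search E-faces for neighbors. I would find receptors apparently devoid of nearby Kv4.2, because in these neurons, fixed with aldehyde, K57/1 decorates the P-face in spite of its immunogen.

My labels will therefore occupy opposite faces, and matched complementary replicas solve that. One half gets the receptor antibody, and the other gets 2.5 μg/ml K57/1.

First I'll examine each face in a trial preparation. Two findings will justify counting the P-face particles: Kv4.2 knockout replicas must lack them, and a C-terminal antibody, used at 1.6 μg/ml, must give an equivalent pattern. I'll back up the side assignment with pre-embedding gold on freeze-thawed sections. The explanation for the reversal is still uncertain, but the layout depends only on where the label appears.

For the main run, I'll locate each dendrite on both halves, mirror and align the images, and measure from P-face Kv4.2 particles to the receptor clusters outlined on the matching E-face.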